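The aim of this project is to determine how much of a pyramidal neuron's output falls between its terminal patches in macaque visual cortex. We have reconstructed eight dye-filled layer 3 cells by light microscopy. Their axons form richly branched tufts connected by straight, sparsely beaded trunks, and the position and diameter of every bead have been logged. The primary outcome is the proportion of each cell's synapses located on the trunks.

Beads will be assigned to tufts or trunks under a fixed size threshold and converted to synapses separately. Equating beads with synapses could substantially inflate our outcome. On comparable cat axons, nearly all tuft beads are synaptic, but only about half of trunk beads are, the remainder containing mitochondria without vesicles.

For each compartment, synapse number will equal bead count multiplied by synaptic fraction. The outcome will be trunk synapses divided by the sum of trunk and tuft synapses. Preliminary calculations will use 1 for tufts and 0.55 for trunks, with the latter varied from 0.4 to 0.7.

These values have thin support and come from another species, so final estimates will use a macaque calibration. We will select beads of all counted sizes from both compartments in several cells, then examine each completely by serial electron microscopy for vesicles and a postsynaptic density. Nonsynaptic beads will remain in the denominator, and beads making several synapses will be recorded. Cells will be compared before pooling. Trunk synapses will not be assumed to be weaker.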